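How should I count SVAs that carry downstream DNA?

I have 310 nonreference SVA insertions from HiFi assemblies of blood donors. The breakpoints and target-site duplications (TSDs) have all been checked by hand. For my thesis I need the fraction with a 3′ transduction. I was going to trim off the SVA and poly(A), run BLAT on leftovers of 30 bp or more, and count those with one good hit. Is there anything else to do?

Your fraction would probably come out too low. Genuine transductions go down to roughly 9 bp, and the smallest are often simply the parent's TSD. Longer ones may hit several places because their siblings are already in the reference.

Drop the size cutoff, but don't mistake a stray substitution in the tail for extra sequence. BLAT cannot place tiny leftovers, so align the whole insertion against plausible parents plus their flanks, chosen by subfamily and shared variants. Make the call if the leftover matches what comes right after the parent's tail, starting at its TSD. That is a different duplication from the one surrounding your new insertion.

With N candidates and k matching bases, expect about N/4^k exact matches by chance. A-rich sequence does worse than that, so try unrelated SVA flanks too.

When BLAT returns several hits, open each one. Set aside any with a trailing poly(A) or sitting with an SVA inside one TSD pair. You want the locus with neither feature, usually shared with chimpanzee. A clear origin counts even without a surviving source.

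Mark unmatched leftovers unresolved, and give your fraction including and excluding short events.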